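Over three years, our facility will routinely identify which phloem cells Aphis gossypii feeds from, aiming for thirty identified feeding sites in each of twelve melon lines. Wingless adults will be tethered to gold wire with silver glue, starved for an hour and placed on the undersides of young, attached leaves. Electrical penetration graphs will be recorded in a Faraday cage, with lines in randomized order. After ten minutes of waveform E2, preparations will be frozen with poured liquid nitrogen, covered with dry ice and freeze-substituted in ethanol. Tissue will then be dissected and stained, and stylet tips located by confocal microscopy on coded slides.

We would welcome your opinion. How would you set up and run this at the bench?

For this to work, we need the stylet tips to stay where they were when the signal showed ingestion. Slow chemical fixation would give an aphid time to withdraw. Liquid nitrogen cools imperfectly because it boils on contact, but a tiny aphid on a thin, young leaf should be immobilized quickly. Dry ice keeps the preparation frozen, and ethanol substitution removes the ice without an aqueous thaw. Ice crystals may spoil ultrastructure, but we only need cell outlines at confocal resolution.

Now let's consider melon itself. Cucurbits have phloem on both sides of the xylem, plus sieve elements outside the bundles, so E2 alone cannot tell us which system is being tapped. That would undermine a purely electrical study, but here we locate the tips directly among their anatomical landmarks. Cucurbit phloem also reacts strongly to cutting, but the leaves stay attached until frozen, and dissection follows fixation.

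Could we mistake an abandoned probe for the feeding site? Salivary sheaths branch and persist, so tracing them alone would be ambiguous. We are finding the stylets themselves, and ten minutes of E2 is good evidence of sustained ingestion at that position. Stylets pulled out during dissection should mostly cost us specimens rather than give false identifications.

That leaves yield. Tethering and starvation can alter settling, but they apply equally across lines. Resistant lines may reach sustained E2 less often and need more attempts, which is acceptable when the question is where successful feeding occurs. But yield also depends on how many aphids still have their stylets in the leaf after freezing. Where does the nitrogen actually land? If we turn the underside up and aim at the insect, a falling, boiling liquid hits an animal weighing less than a milligram and pulls on its tether. The force arrives at once, while the tissue around the stylets takes a moment to freeze. We could easily sweep the aphid away and pull out the very thing we need to locate.

Does the nitrogen have to touch the aphid at all? The tips lie inside a thin blade, which should freeze quickly from either face. Pouring on the far face lets the leaf take the impact, though that would be less certain to freeze a thick leaf or stem in time.

I would fix the leaf and tether to one holder, with the aphid hanging underneath, and pour onto the upper surface while the trace still shows E2. Dry ice and substitution follow as planned. Since shielding is unlikely to save every preparation, we should count retained stylets in a pilot batch before scheduling the 360 sites.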